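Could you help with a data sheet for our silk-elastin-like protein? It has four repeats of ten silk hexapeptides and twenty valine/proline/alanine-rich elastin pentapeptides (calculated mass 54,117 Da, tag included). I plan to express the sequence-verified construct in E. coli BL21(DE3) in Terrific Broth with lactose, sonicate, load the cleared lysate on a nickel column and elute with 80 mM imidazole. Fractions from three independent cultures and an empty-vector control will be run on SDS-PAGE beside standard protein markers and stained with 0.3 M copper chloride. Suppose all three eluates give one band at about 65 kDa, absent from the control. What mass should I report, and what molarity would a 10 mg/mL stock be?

Report 54.1 kDa (54,117 Da, calculated from the sequence, tag included). A 10 mg/mL stock is 10 g/L divided by 54,117 g/mol, or about 185 µM. List the 65 kDa band separately as the apparent mass on SDS-PAGE.

The band is about 20% above the calculated mass, so it is fair to ask whether the protein is really bigger than designed. A gel gives the right mass only if the protein binds SDS and moves through the gel much as the markers do. Yours is dominated by glycine, alanine, valine and proline in simple repeats, a composition that is likely to alter both SDS binding and chain shape. Silk-elastin-like proteins commonly run slowly, and a shift of this size is unsurprising.

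For the extra 11 kDa to be real, the chain would need well over a hundred additional residues or extensive modification. Your construct is sequence-verified, BL21(DE3) would not be expected to add modifications on that scale, and a dimer would be about 108 kDa. The empty-vector control supports the band being your product. Agreement among three cultures shows that expression is reproducible, but it cannot validate the gel's mass estimate, because the same migration bias applies each time.

Using 65 kDa would give 154 µM, understating the molarity by about 17%. If the data sheet needs a measured mass, use intact-protein mass spectrometry, allowing for a loss of about 131 Da if the initial methionine is removed.

The entry could read: "Calculated molecular mass: 54,117 Da, including tag. Migrates at approximately 65 kDa on SDS-PAGE. A 10 mg/mL solution is approximately 185 µM."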